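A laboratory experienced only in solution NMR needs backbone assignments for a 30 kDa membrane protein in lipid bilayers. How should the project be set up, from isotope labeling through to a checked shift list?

I would use proton-detected magic-angle spinning (MAS) at a facility with 800 MHz or higher, since the assignment logic resembles solution NMR. Allow six to twelve months, including four to six weeks of measurement.

Prepare 5 to 10 mg of 2H,13C,15N protein and back-exchange the amides. Buried helices may stay deuterated, so unless the protein refolds, also make a protonated sample for a 0.7 mm rotor at 100 kHz. Reconstitute at a lipid-to-protein weight ratio of 0.5 to 1, confirm activity, and ultracentrifuge into a 1.3 mm rotor.

Screen lipids and temperatures with hNH spectra at 60 kHz, allowing for 20 to 30 degrees of frictional heating. Aim for proton lines near 100 Hz or better, because sample quality largely decides success.

Record hCANH with hCA(CO)NH, hCONH with hCO(CA)NH, and hCB(CA)NH with hCB(CACO)NH, keeping temperature and DSS referencing identical. At this size, ambiguous carbon matches can leave most residues unassigned despite sharp lines, so budget for one more pair from the start. If short trials show enough sensitivity, choose 4D hCOCANH with hCACONH, which match CA and CO together. Alternatively, 3D hN(CA)(CO)NH with hN(CO)(CA)NH links neighboring nitrogens directly. Check fingerprints between runs for field drift and dehydration. Add residue-selective labeling for remaining overlap, and INEPT experiments for mobile regions.

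Assign with FLYA, inspect every link in CcpNmr, and extend by hand once further spectra add little. Check referencing, compare TALOS-N secondary structure with the expected topology after correcting for deuterium shifts, and test doubtful stretches with mutants. Deposit only secure assignments in the BMRB. Coverage of 60 to 80 percent is a good result.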